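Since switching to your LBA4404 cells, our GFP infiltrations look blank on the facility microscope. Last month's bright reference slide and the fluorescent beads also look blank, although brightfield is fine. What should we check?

Check the microscope's fluorescence path first. Blank beads and a blank reference slide can't be explained by the LBA4404, and brightfield uses a different light source, so it can work while fluorescence doesn't.

Put the beads on at low magnification and see whether blue light reaches the slide, using a piece of paper on a widefield system. On a confocal, ask staff to check the laser output.

- If there is no light, check that the lamp, LED or 488 nm laser is on, the shutter is open, the intensity is above zero and the light guide is seated. A spent lamp is one for the facility.
- If the colour is wrong, select the GFP or FITC cube and make sure the turret has clicked into place.
- If there is blue light but no image, check the eyepiece/camera selector, exposure or gain, and emission window (about 500 to 550 nm). Beads visible by eye but not on screen point to the detector or software.

Reloading the settings from last month's good image may fix it in one go. Otherwise, send the facility your bead result and use another microscope while the leaves are fresh.

Once the beads show, image your leaves two to three days after infiltration. Only if they're still blank is it worth comparing LBA4404 with your previous strain side by side.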